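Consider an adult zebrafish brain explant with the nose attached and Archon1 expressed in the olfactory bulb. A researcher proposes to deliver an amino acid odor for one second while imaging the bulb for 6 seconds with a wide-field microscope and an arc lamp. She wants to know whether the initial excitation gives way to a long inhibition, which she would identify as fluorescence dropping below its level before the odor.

**1. Why would a drop below the earlier level be insufficient evidence of inhibition?**

Fluorescence can decline with no change in voltage. In mouse cortical slices lit by lamp or LED, Archon1 recordings can lose twice as much brightness in 3 seconds as an average evoked response adds. Whether a fish explant does the same over 6 seconds has to be checked, and the indicator's endurance in single cells under laser light is not a dependable guide. Any such decline would be greatest late in the recording, just where she expects inhibition.

**2. What should she record, and how should she calculate the odor response?**

She should add a 6-second run with no odor, keeping the same view of the bulb, the same lamp intensity and the same flow of medium. Call it N₁ and call the odor run O. From N₁ she reports the initial brightness, the initial minus the final brightness, and that difference as a percentage of the initial value.

She divides each run by the mean of its own opening frames and subtracts one, giving n₁(t) and o(t). The corrected response is o(t) − n₁(t). This removes whatever decline the two runs share, regardless of its origin.

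**3. How does she decide whether a remaining dip deserves interpretation?**

She collects another odorless run, N₂, and calculates n₂(t) − n₁(t) with exactly the same processing. Because neither run contains an odor response, the result estimates the error in her correction. It does not cover a slowly decaying indicator signal or optical changes that the odor evokes in the tissue.

She then compares the two difference traces over the period of the suspected inhibition. If the dip is much larger than the odorless difference, she keeps her settings and applies the subtraction to every explant. If it is similar in size or smaller, she records electrically from mitral cells before describing it as inhibition.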